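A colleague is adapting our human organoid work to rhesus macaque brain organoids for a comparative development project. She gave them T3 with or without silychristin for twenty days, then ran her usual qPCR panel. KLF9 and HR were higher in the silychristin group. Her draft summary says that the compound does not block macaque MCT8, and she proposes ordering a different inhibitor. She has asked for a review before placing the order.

The order should wait, because the conclusion assumes that successful blockade must lower these genes. In human brain organoids, long exposure to silychristin and T3 can increase them while hormone consumption falls. Inhibiting deiodinases can increase them too. Her result leaves open both whether the compound worked and how.

I recommend repeating the experiment with the medium as the main sample.

1. Prepare vehicle and 20 nM T3 groups, plus T3 groups containing 100 µM silychristin or 30 µM iopanoic acid. Incubate T3 medium in empty wells alongside them. Apply inhibitors alone for 24 hours, then with T3 for the twenty days.

2. Keep six to ten organoids in each 4 mL culture. Replace all the medium 48 hours before the end, then collect it for LC-MS/MS.

3. Divide the T3 remaining with organoids by that remaining in empty wells, and subtract the ratio from one. This depletion value should decide whether there is inhibition. Human cultures typically clear most of the T3, and silychristin roughly halves that. She needs macaque pilot batches to set her own threshold, and a reference inhibitor must clearly reduce depletion for a run to count.

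4. Measure organoid size and stain for apoptosis, so that tissue loss is not mistaken for inhibition.

5. Quantify 3,3′-T2 and its product 3′-T1, then calculate T2 / (T2 + T1). Lower depletion with little change in this fraction favours a transport effect. A fraction close to one, as expected with iopanoic acid, favours a deiodinase effect. Check the metabolite total against the T3 consumed, since recovery can be incomplete.

6. Report qPCR as secondary, together with whether the inhibitors limit the fall in SOX2-positive nuclei under T3.

These expectations come from limited work at high doses, and they may not carry over to macaque tissue. Her two reference arms will test that. For now, the summary should say that expression rose and that transport inhibition has not yet been assessed.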